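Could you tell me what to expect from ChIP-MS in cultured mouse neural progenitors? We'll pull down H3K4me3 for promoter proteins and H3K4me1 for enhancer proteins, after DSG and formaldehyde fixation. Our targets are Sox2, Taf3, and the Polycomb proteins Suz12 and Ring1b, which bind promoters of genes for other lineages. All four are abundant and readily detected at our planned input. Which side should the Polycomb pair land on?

The usual fear is having too few peptides for a meaningful comparison, but your targets are comfortably detectable.

Look instead at whether your identifiers keep their meaning in the places you'll be sampling. Taken beyond the cases that established it, an identifier can both miss its target and pick up something else. Smooth muscle actin marks activated fibroblasts in damaged mammalian hearts, for instance, but in surgically injured zebrafish hearts it misses them and labels other cells.

Your two marks could fail in both ways. H3K4me3 can be weak across the broad neighbourhood of a silenced promoter, while a comparable trace of H3K4me1 is present without any enhancer. A protein living there could lose its promoter assignment on a tiny difference. In embryonic stem cells, PRC2 subunits such as Suz12 tilt toward H3K4me1, whereas PRC1 subunits, Ring1b's group, can fall on the promoter side.

I would therefore expect near ties, with less confidence about direction, and progenitors need their own check. The method adds up marks wherever the protein lies, including all that flanking chromatin. Flag both proteins and their complex partners beforehand, give their H3K4me3/H3K4me1 ratios, and treat an enhancer call as possibly reflecting repressed promoters. Then inspect progenitor ChIP-seq across the bound regions and several kilobases beyond. If I'm right, both marks should be low over most of that span.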